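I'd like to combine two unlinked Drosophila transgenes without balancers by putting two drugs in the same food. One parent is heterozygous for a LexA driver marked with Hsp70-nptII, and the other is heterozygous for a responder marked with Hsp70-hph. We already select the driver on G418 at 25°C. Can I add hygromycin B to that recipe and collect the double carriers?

The hygromycin half needs its own preparation. Although both markers use Hsp70, basal expression that handles G418 can be inadequate for hph. Your double carriers could therefore die, while cutting the hygromycin could let driver-only flies through.

Plan to induce. Set up crosses at 25°C, and 24 hours later immerse the vials three-quarters in a 37°C bath for 30 minutes. Repeat on days 3, 5 and 7, remove the parents, and count offspring through day 21.

First titrate hygromycin alone on a responder outcross and on non-carriers, with vehicle controls and four vials per condition, both with and without heat. Evidence for the induction requirement is limited to one hph cassette at one site, so yours may differ. Pick the lowest dose that removes all non-carriers and spares carriers.

Next, test both drugs together under the chosen heat treatment, because the combination may be harsher than either alone. One quarter of the offspring inherit both constructs, so aim for about 25% of the equally heated vehicle yield. Verify both transgenes by PCR before scaling up.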